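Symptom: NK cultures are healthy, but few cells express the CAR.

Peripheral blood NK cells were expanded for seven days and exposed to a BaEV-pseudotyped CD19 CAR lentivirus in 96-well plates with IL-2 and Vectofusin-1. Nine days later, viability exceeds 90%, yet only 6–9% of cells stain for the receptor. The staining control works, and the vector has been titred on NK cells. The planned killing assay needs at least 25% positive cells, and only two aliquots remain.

The medium is probably too thin for efficient transduction, and extra vector compensates poorly.

Repeat at the same dose, replacing Vectofusin-1 with enough methylcellulose to make the complete mixture 3 cP on a viscometer at 37°C. Wash it out after 24 hours. Do not go thicker, because efficiency falls again. Keeping the enhancer offers no advantage.

CAR-positive cells may rise around fivefold over plain medium, with viability preserved. Stay with BaEV, since the effect seems to depend on abundant receptors. This remedy has only modest laboratory support, so verify it against matched plain-medium wells on day nine.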